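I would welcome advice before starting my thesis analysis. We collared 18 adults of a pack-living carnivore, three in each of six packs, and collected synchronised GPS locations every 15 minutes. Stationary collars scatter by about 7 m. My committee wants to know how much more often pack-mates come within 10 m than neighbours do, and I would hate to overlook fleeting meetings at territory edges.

You can recover some border meetings by interpolation, but it may shrink the within-pack side of your comparison.

Fit a continuous-time movement model to each adult and predict all positions at the same minutes. Call a quarter hour positive if a pair is within 10 m at any minute, and count positive windows per day.

Then plot that rate against the raw daily rate, one point per pair, with pack-mates and neighbours in separate panels. Count rises, falls, new pairs and vanished pairs. For points below the equality line, look up the predicted separation at each observed contact.

Do not assume that those losses will be small. Individually smoothed paths can leave the fixes and hold companions just over 10 m apart for all fifteen minutes. Neighbours have little to lose, whereas pack-mates may lose more than they gain.

If they do, give your committee both versions of the comparison. Try 5 m, 15 m and other fits too. Accuracy in tight packs is uncertain, so test it by thinning simulated tracks of animals travelling together.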